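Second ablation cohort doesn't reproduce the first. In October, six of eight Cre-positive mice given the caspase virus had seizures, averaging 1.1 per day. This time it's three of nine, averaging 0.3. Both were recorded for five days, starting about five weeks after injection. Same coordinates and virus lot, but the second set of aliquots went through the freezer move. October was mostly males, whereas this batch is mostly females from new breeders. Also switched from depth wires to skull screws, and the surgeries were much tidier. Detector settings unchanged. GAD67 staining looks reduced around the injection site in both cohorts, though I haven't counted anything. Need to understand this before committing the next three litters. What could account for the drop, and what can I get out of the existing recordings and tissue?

My best bet is the switch to skull screws, which can miss focal hippocampal seizures and give smaller signals than your detector was tuned for. Depth wires and rougher surgery also add injury that may have promoted seizures in October.

Some driver mice, particularly Vgat knock-ins, can seize at rates like yours after surgery without any ablation, and new breeders could shift that background. Your line may not, but without unablated carriers you can't attribute either cohort's seizures to cell loss.

Next comes weaker ablation if the aliquots thawed, then sex. Chance is also plausible, since seizures cluster, five days is short, and 6/8 versus 3/9 gives a Fisher's p of about 0.15.

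I'd work through it in this order:

- Compare only video-confirmed convulsions, searching independently of the detector. If the gap closes, detection is the likely explanation.
- Hand-score a day or two of EEG per mouse, blinded. If you find missed seizures, retune and rerun everything, though this won't recover those that never reached the cortex.
- Count GAD67 cells at matched levels along the hippocampus, staining spare sections from both cohorts together. Less extensive loss points to virus or delivery.
- Stain for GFAP or Iba1 to look for greater October injury, then plot seizure rate against cell loss, marking sex and cohort.

Before committing all three litters, randomize one litter's Cre-positive mice to fresh caspase or control virus, include both sexes, and record depth wires and screws together from injection through week five, since seizures may peak early. If that's inconclusive, return to October's setup, keeping identically implanted Cre-positive controls.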